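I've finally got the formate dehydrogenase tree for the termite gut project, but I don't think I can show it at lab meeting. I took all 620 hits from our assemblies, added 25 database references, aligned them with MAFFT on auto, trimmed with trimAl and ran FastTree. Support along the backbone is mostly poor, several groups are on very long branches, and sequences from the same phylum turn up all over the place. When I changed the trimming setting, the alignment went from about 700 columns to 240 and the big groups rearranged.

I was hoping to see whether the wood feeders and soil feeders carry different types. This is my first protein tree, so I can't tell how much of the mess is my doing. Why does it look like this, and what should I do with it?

Most likely your hits mix formate dehydrogenases with distant relatives, such as nitrate reductases and the complex I subunit NuoG, and assembly fragments. That would explain the long branches and sensitivity to trimming. Scattered phyla can be real, since these genes often transfer horizontally.

Classify the hits against characterised references spanning the DMSO reductase superfamily, keeping formate dehydrogenases above roughly 70% of full length. Check short ones before discarding them, because gene callers mistake selenocysteine for a stop. NuoG can slip through even when it is among the references, so also require every sequence to have the molybdenum/tungsten-binding cysteine or selenocysteine, which NuoG lacks (position 140 of E. coli FdhF). Realign with MAFFT L-INS-i, trim gently (trimAl -gt 0.2), and run IQ-TREE with model selection and 1,000 ultrafast bootstraps.

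Then compare diets by the proportions of well-supported clades (95% or above) per termite sample, which works even with an unresolved backbone. For lab meeting, show the current tree as preliminary, coloured by diet with references marked.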